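Ferrostatin-1 is used to test whether ferroptosis, an oxidative form of cell death, causes prostaglandin release. Yet it can lower release from healthy cells too, possibly because ordinary synthesis needs lipid peroxides. An apparently complete rescue can thus exaggerate the role of ferroptosis.

Channel blockers are used to identify how chloride enters neurons. Some also depolarize the cell, which probably draws chloride through other routes and raises its level. In both cases, the drug reaches the measurement by a second path.

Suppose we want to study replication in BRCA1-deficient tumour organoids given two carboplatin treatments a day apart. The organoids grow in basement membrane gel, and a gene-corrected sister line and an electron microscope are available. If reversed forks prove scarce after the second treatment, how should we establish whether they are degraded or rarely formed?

The tempting method, inhibiting MRE11 with mirin, may also have two paths to the readout, in which case both would be booked as one. Besides attacking reversed forks, MRE11 acts on the competing repriming pathway, which prior damage can boost. In cisplatin-pre-dosed cell lines, mirin suppresses detectable gaps and may reroute forks into reversal, much as chloride finds another entrance. Suspect the same in organoids, where it would inflate degradation. Unlike the ferrostatin problem, this is not solved by an inhibitor-only group.

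Because mirin rescue fits either explanation, use this procedure.

1. Measure degradation on DNA fibers under matching treatments. Check that a single treatment gives mirin-sensitive shortening.
2. Count reversed forks without mirin after one and two treatments, in both the deficient line and the corrected line, whose forks are protected.
3. Score internal daughter-arm gaps, excluding those at the junction.
4. Read mirin-sensitive tract shortening as support for degradation. Read intact tracts, more gaps and lower reversal in corrected organoids as support for suppressed formation, even if mirin restores reversed forks.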